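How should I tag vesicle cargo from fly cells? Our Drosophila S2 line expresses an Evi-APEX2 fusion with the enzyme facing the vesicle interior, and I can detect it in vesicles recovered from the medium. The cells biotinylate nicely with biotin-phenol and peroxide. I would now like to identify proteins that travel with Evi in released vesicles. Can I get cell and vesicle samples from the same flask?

Most people would add both reagents to the flask and isolate vesicles afterwards. That can give well-labelled cells and vesicles with no detectable biotinylation, even though they contain the enzyme. Dilution in the medium is the suspected reason, and concentrating afterwards cannot supply missing label.

One flask will serve, provided you pellet the vesicles first and label them separately. Take off the medium and clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Ultrafilter it to about a tenth of its volume, then precipitate with polymer. Cover the intact pellet with 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Without dislodging it, quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA containing those quenchers and capture on streptavidin beads.

Support for this is qualitative and comes from HEK293 cells, so check it in your fly line. On a streptavidin blot, your pellet should give a clearly stronger smear than one that received no peroxide.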